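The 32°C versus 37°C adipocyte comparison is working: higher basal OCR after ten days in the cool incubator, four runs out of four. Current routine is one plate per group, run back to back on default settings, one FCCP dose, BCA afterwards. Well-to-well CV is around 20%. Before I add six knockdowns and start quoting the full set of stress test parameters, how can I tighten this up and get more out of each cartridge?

First, change the assay temperature routine before quoting maximal or spare capacity. The default is 37°C, and warming can push cool-adapted adipocytes near their ceiling while controls speed up too. The basal increase survives, but a higher maximum can be hidden, making reserve look depleted. This may vary with your cells, so run both groups at both 32°C and 37°C, equilibrating for about 90 minutes without CO2 at the assay temperature. Compare groups within each temperature, and if the gap in maxima shrinks at 37°C, assay the knockdowns at 32°C. If your instrument can't hold 32°C, label the rates as measured at 37°C and leave capacity and reserve unresolved.

Next, get both groups onto one plate, because culture temperature is currently confounded with plate, cartridge and run order. You can culture the halves of a cut plate separately and rejoin them. Or adapt the cells in ordinary dishes, then replate gently into a coated assay plate and let them attach. Pilot this first, since the fattest cells float off and the phenotype may fade. If neither works, keep separate plates, alternate the run order and put control siRNA or vector wells on every plate.

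Titrate FCCP in each group at each assay temperature over roughly 0.5 to 4 µM, because lipid content shifts the optimum. Then use all four ports: oligomycin at about 1.5 µM, two successive FCCP additions, and rotenone with antimycin A at 0.5 to 1 µM each. Subtract each well's own final rate, since this background can differ between groups. Check the raw oxygen traces at the peak, and reduce cell number or measurement time if they bottom out.

To bring the CV toward 10 to 15%, leave freshly seeded plates at room temperature for an hour, fill edge reservoirs or avoid outer wells, and always leave some medium behind during washes. Replace BCA with Hoechst nuclear counts or a DNA assay, since lipid interferes with BCA and cooling may change protein per cell. Image the wells beforehand to catch peeling and patchy differentiation.

On a 96-well plate, six knockdowns plus a control at both culture temperatures fit with six wells each, or four if you skip the edges. Scatter their positions, knock down after differentiation if possible, and treat each independent differentiation as one replicate. Test the interaction between knockdown and culture temperature, and analyze the ECAR you're already collecting.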